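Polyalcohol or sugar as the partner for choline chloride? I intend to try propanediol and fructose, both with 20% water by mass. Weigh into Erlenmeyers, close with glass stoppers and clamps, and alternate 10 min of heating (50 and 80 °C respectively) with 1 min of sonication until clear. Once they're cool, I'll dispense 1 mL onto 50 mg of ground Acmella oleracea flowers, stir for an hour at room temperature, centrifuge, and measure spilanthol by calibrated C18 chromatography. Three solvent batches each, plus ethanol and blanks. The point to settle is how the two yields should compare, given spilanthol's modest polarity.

I start with spilanthol in the ground flower tissue. It has one amide group attached to a ten-carbon unsaturated chain and an isobutyl group, so it can hydrogen bond but prefers a fairly organic environment. Propanediol offers some hydrocarbon character. Fructose with choline chloride and water forms a much more polar, tightly hydrogen-bonded liquid, so more spilanthol should stay with the plant's oils and solids. That mixture is also much more viscous, slowing wetting and diffusion during the hour of stirring. Both effects favour propanediol, although the result will be a one-hour yield and not necessarily an equilibrium one.

Could the spilanthol turn into something else? Fructose can brown and form some hydroxymethylfurfural and acids when heated with choline chloride. However, brief heating at 80 °C without added acid should make little, and the flowers only meet the cooled solvent. An hour at room temperature should cause little hydrolysis or oxidation. Those polar by-products would also elute well before spilanthol on C18 and show in the blanks. The clamped stoppers keep the water content essentially fixed.

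Next I follow it through centrifugation and into the vial. The dense fructose mixture may clear slowly and pipette poorly. Liquid trapped in the pellet doesn't change the supernatant concentration, though, and transfer errors of roughly several percent would not overturn a substantial solvent difference. I would dilute a weighed or positive-displacement aliquot of clear extract in aqueous methanol, keeping both sugar and spilanthol dissolved, and calculate yield from the original millilitre.

I expect choline chloride with propanediol to give clearly more spilanthol than the fructose mixture, and it may approach ethanol, although the exact margin needs the measurement. Propanediol is the partner I would choose, and the comparison is sound as planned.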